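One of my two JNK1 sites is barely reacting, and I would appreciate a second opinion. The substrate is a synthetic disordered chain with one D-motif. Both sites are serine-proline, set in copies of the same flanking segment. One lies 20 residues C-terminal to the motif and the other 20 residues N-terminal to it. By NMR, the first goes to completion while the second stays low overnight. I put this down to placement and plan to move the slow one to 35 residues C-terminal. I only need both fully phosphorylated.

Your reading is sound, and moving the site is the right fix. Blaming placement goes wrong when JNK1 sites all lie about 13 to 43 residues downstream and differ in acceptor or flanks, since sequence then explains most of the rate difference. Your sites have the same acceptor and flanks, and the slow one is upstream. JNK1 modifies upstream sites very poorly, probably because the chain must turn back to reach the active site.

Build the construct as planned, carrying the flanking segment along and leaving the motif and the working site alone. Reassign the peaks, using single alanine mutants if the repeated segments make them ambiguous. Record a new time course under the same conditions and fit each site to p(t) = 1 − exp(−kt). The two rates should now be broadly similar. Incubate for about 3/k of the slower site to reach 95%, or about 5/k to reach 99%.

Experience varies between labs and comes mostly from one scaffold, so confirm that both unmodified peaks disappear before you prepare a large batch.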